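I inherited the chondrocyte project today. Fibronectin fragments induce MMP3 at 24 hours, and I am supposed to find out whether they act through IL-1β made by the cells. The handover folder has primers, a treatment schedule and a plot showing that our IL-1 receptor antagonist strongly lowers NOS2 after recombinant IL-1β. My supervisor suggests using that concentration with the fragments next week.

What would I conclude if MMP3 didn't move? Very little, because that plot only concerns NOS2. MMP3 might saturate at far less IL-1β, in which case leftover signaling could hide even complete dependence. I don't know their relative sensitivities in our cells.

So I'll measure both across IL-1β dilutions at 24 hours, continuing until MMP3 reaches baseline. Reading inhibited NOS2 off its own curve will tell me roughly how much activity survives, and I can see what that amount does to MMP3.

The essential job is choosing the antagonist dose on MMP3. I'll use a fully inducing IL-1β challenge that covers what the cells might plausibly encounter, then increase antagonist until MMP3 is near baseline, checking viability.

After that come vehicle, fragments and IL-1β, all with and without antagonist. I'll also try IL1B siRNA and assay lysates and supernatants for protein, remembering that partial silencing could leave plenty.

Unless the IL-1β control shows MMP3 blocked, any negative goes in my report as inconclusive about IL-1.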